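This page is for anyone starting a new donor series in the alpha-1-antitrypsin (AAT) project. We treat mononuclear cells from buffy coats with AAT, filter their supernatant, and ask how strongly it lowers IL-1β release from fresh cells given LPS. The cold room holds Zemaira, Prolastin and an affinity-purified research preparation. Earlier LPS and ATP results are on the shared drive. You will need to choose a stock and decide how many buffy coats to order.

1. Start with Zemaira. Its reducing purification step leaves abundant free Cys232 thiol, which suppression tracks. Thiol-rich stock may lower IL-1β by roughly a third to a half, but expect about nothing from thiol-poor stocks such as Prolastin.
2. Disregard the ATP rankings, because oxidized AAT is the active form there.
3. Assay every buffer-exchanged lot fluorimetrically before reusing an effect size, since matching buffers does not uncap cysteine. Record blank-corrected thiol molarity divided by AAT molarity (4 mg/ml is about 77 µM). Lacking a validated threshold, compare with a known active lot.
4. Treat cells at 4 mg/ml for 30 minutes, omitting serum because it contributes AAT and antioxidants. Filter at 3 kDa and read thiols immediately, before they oxidize.
5. Give fresh cells filtrate and 1 µg/ml LPS for six hours. Compare secreted IL-1β within donors, as its mRNA should not change.
6. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates as negatives. Activity in the last suggests product carryover.
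7. Order buffy coats after piloting your chosen lot, because existing evidence is slight. Replace an inactive lot, retaining it as a comparator.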